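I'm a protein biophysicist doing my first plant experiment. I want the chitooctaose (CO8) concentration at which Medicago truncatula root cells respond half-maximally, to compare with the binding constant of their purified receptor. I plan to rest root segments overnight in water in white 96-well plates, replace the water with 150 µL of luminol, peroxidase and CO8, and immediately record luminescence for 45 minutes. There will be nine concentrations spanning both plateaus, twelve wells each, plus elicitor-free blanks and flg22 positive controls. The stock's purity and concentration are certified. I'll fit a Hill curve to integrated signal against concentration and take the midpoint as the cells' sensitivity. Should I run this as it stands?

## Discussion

The midpoint describes the cells only if they experience the concentration pipetted, so the first issue is whether CO8 disappears. At 1 nM, a well holds 150 femtomoles. A segment with perhaps a hundred thousand cells and ten thousand receptors per cell offers about two femtomoles of sites, making depletion by receptor binding minor. The certified stock settles the starting dose, the blanks capture the handling response, and flg22 checks that the tissue can respond.

Enzymes are harder to dismiss because they act repeatedly. Legume roots make chitinases, and CO8 is a good substrate whose shorter products are generally weaker elicitors of this burst. Replacing the overnight water removes accumulated soluble enzyme, but leaves whatever sits in the cell walls, directly between the bath and the receptors.

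For illustration, micromolar enzyme in the wall with a catalytic efficiency of 100,000 per molar per second would give CO8 a local lifetime of ten seconds. Diffusion through a few tens of micrometres of tissue also takes about ten seconds, while the burst develops over minutes. Cleavage could therefore compete with delivery even when recording starts immediately. Below enzyme saturation, every dose loses a similar fraction, so the curve would shift rightward while keeping a convincing shape and both plateaus. None of the planned controls would reveal this.

The enzyme level is a guess, so this is a credible risk of uncertain size. Before the full run, compare pilot curves with and without a chitinase inhibitor, using flg22 to check that the inhibitor leaves the burst intact. Confirm protection by measuring intact CO8 and its fragments by LC-MS, since allosamidin, for example, blocks only one of the two main plant chitinase families. If protection lowers the midpoint, use the protected condition. Otherwise proceed as planned, treating the result as an apparent tissue EC50, which signal amplification can place well below the receptor's dissociation constant.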